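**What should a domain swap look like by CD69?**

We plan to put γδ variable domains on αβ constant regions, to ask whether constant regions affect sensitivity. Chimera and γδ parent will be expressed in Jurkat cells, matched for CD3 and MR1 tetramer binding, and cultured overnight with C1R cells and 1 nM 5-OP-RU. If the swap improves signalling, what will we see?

**Best answer**

Damaged ligand binding is the usual fear with chimeras, but your tetramer matching covers it. I'd look instead at the long unobserved stretch after stimulation, because early contrasts can wash out while a process carries on. In manganese MRI, some brain targets light up within hours and fade by the next day, probably through clearance, so a late scan undersells them.

Your chimera's head start could be similarly invisible, as the parent catches up towards the CD69 plateau. You may well see overlapping histograms and wrongly dismiss the constant regions.

Read CD69 at about four hours. Overnight, that dose can make receptors look identical despite a roughly tenfold difference in early sensitivity. Run anti-CD3 for the same four hours to confirm that both lines signal comparably, and titrate ligand from 0.0001 to 1 nM to size any improvement.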